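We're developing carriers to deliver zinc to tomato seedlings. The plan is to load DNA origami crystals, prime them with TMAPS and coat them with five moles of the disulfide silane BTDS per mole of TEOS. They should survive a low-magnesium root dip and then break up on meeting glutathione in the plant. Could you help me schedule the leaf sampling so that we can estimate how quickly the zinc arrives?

The TEOS in your recipe could undermine the whole schedule. On origami crystals, that mixture gives a coating that doesn't dissolve in glutathione, although BTDS supplies about 90% of the feed's silicon. TEOS probably reacts first and builds most of the shell. You could end up mistaking unopened carriers for slow uptake.

Make a batch without TEOS. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add 1.86 µL of undiluted BTDS, warm stepwise to 21°C and keep shaking, for 24 hours altogether.

Labs have had mixed outcomes with blends, so run yours alongside at equal dose and time. Give each batch three hours with or without fresh 10 mM glutathione, wash, and leave for three hours in magnesium-free Tris-acetate-EDTA. Compare with bare crystals by electron microscopy, looking for carriers that collapse only after glutathione.

Begin with the BTDS-only carriers, confirm separately that they open in root tissue, and set your leaf sampling times from that.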